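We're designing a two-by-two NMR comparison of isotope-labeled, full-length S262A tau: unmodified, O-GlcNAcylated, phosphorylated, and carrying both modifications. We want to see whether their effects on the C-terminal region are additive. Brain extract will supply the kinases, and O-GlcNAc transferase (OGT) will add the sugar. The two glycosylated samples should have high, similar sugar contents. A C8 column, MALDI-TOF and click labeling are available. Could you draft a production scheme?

The usual scheme would split the protein four ways, run the enzymes, and finish each sample on C8. Its weakness is that you can't count on that last step to enrich both glycosylated samples. Unphosphorylated tau enriches, but on limited evidence phosphorylated tau shows no enrichment by MALDI-TOF, even with just four or five phosphates. Heavy ERK2 pretreatment raises sugar incorporation about 1.4-fold, yet runs into the same difficulty.

Make one enriched stock and split it afterward. This isn't known to maximize yield or occupancy, but it works, and both samples start with the same sugar content.

Reserve tau for the two sugar-free samples. For the others, allow about three times the amount you need. React it at 0.83 mM with 10 µM OGT and 10 mM UDP-GlcNAc (pH 7.6, 31°C, three days). After heating at 75°C and centrifuging, elute from C8 with 21.5–41% acetonitrile in 0.1% TFA across 25 minutes.

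Use click labeling and the 203 Da mass steps to confirm that the fractions differ, and save those with most sugar. Lyophilize, desalt, reglycosylate and rerun the weak ones. The combined stock should average two GlcNAc per molecule, with about 60% occupancy at S400.

Divide that stock. Incubate one half at 10 µM with extract under your kinase reaction conditions for 24 hours, adding okadaic acid and 10 µM PUGNAc, which inhibits sugar loss. Treat half of the reserved tau identically. Heat, centrifuge, desalt and lyophilize both, then compare their 80 Da phosphate increments and NMR site occupancies.

Expect similar totals and little change at most sites. Your region contains the exceptions: S400 cannot take phosphate while it carries sugar, and that sugar reduces extract phosphorylation at S404 by nearly a third. Apparent nonadditivity could therefore reflect a different phosphate pattern. Build both glycosylated samples from the single enriched stock, and interpret the spectra using the measured S400 and S404 occupancies.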